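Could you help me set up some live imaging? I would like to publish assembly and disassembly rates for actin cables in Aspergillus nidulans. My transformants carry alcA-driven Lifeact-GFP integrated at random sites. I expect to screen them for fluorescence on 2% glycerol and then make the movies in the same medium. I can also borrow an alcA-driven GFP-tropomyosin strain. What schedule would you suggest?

Screen on glycerol, but change medium for the movies. Glycerol can give enough Lifeact to make cables overly long and about six times slower, without affecting colony size.

The evening before imaging, inoculate minimal medium containing 2% threonine plus 0.01% glucose and incubate at 28°C. Be exact, since tips swell and branching increases without glucose, while 0.1% leaves hardly any fluorescence. In an established Lifeact-GFP strain, this mixture lowers expression and largely restores dynamics, with cables visible at under a tenth of the tip brightness. Your insertions may need slightly different glucose levels, so include a few around 0.01%, alongside a glycerol culture.

Next morning, collect 30–60 s movies at five to ten frames per second, and measure only well-focused cables. Benchmark against the borrowed strain, grown separately on 2% glycerol because its cables are unclear in the mixture.

Publish from the dimmest trackable condition if dimming brings faster, shorter cables. If they stay sluggish or disappear first, try a verified single-copy transformant or use the tropomyosin strain.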